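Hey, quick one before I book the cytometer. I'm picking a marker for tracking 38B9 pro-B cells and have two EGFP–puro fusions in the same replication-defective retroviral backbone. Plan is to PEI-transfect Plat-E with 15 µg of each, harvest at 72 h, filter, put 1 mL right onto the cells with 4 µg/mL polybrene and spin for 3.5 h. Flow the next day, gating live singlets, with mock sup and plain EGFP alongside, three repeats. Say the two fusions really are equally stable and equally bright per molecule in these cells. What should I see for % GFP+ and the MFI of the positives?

A 38B9 cell spends 3.5 hours spinning in partly spent medium with polybrene, probably without CO2 control. That could cost some viability, but the polybrene dose is modest, both fusion groups experience the same stress, and cells returned to growth medium should keep cycling. As mouse cells, they admit ecotropic virus. Reverse transcription takes hours and integration awaits mitosis, so by the next day these fast-dividing cells can be green, although their fluorescence is still rising.

The cell also meets producer-derived vesicles carrying ready-made GFP, which mock supernatant does not control for. This would matter if it rivalled new expression, but it usually gives a dim shift rather than a distinct bright population. Finally, the number of virions each cell meets depends on titre, which equal protein stability does not guarantee. Below roughly 30% positive, most positives carry one provirus, so modest titre differences change the percentage much more than the MFI.

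The two fusions should give similar % GFP+ and similar MFI among positives, with some prep-to-prep scatter, mainly in percentage. Mock should be near zero, and plain EGFP may be brighter than either. Next-day flow suits this comparison, although brightness will plateau nearer 48 to 72 hours.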